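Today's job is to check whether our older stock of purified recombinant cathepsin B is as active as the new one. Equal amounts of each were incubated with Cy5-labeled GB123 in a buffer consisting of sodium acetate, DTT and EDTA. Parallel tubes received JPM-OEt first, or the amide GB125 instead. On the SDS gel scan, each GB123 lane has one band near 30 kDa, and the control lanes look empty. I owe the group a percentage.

I should simply integrate the two bands and report the old stock as a percentage of the new one. The empty controls can be taken at face value.

I did pause over whether fluorescence on a denaturing gel always means that the warhead reacted. With cells grown in serum, it does not. There, non-quenched Cy5 probes can label albumin without any warhead, so both GB123 and GB125 give a strong band near 66 kDa, while a quenched probe gives only a weak one. That band would inflate a lane total.

It takes albumin to produce it, though, and my tubes contain purified enzyme, acetate, DTT, EDTA and the test compounds. There is neither serum nor carrier protein. A blank amide lane is just what I should see, and I have no reason to change probes or add a medium-only control.

I will confirm that the scan is not saturated, subtract local background, and calculate 100 × old/new. The JPM-OEt lanes already show that labeling needs activity, and the GB125 lanes show that it needs the warhead.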